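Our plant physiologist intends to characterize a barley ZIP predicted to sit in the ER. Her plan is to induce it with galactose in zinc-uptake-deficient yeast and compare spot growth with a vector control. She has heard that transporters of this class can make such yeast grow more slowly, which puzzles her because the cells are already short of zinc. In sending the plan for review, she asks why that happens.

For Drosophila Catsup expressed from pYES2 in ZHY3, the cause is too much zinc in the cytosol. Deleting the importers restricts entry from the medium, but Catsup releases zinc already held in organelles. Zinc in the secretory pathway seems to drop as well, yet that loss is not what restricts growth. Whether the barley protein behaves this way needs checking, and her single comparison cannot tell transport from nonspecific toxicity.

The plan needs three galactose/raffinose plates: an untreated one, one containing 20 µM of the membrane-permeable chelator TPEN, and one containing 3 mM ZnCl₂. She should put tenfold dilutions of both strains on each, and on dextrose, at 30 °C.

Zinc excess predicts that the barley construct's own spots will strengthen on TPEN and suffer more than the vector's on zinc. Merely catching up with an inhibited control is insufficient. Improvement on zinc would suggest secretory depletion for her protein.

I would approve the plan with these additions. She should retain a construct that slows growth and present chelator rescue with zinc sensitivity as consistent with zinc delivery to the cytosol.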